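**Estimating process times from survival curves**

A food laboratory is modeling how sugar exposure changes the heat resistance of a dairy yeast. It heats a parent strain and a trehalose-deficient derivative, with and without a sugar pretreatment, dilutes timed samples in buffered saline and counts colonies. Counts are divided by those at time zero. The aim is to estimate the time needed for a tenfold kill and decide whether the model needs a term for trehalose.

A fitted kill rate includes any deaths in the dilution tubes that vary with heating time. Trehalose-deficient *Candida albicans* loses viability in phosphate-buffered saline, apparently through hypoosmotic shock, so comparable mutants warrant checking. If d(t) is the fraction surviving dilution after heating for time t, then

log measured survival = log true survival + log[d(t)/d(0)].

A constant loss cancels. A loss that grows with injury steepens the curve and understates the heating required. If sugar also alters the loss, trehalose may wrongly appear irrelevant.

Before fitting, dilute unheated, briefly heated and extensively heated samples from every group into saline, growth medium and 1 M sorbitol. Plate after 20 minutes or the longest handling delay, and divide each count by the medium count. Where saline reduces recovery, collect new curves using sorbitol throughout, provided it performs well. Use matched prototrophs and heating times that leave each strain countable.

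Only validated curves justify dropping the trehalose term. The size of the bias in dairy yeasts is uncertain and must be measured locally.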